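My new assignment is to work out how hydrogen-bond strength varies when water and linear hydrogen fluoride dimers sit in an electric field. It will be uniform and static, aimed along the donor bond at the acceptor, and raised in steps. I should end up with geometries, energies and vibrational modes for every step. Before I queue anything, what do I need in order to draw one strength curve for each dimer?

I can't get those curves from lengths, which stay almost flat in these dimers while binding rises beyond about 0.5 V/Å. Donor red shifts will only be corroboration, as they can appear before binding grows.

So I need the separated molecules too, optimized and dipole-aligned at every field I use for the optimized pairs. If I left them at zero field, I'd mistake their individual stabilization for a stronger bond. I'll queue monomers alongside dimers and plot donor energy plus acceptor energy minus dimer energy, all three taken at the same field.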